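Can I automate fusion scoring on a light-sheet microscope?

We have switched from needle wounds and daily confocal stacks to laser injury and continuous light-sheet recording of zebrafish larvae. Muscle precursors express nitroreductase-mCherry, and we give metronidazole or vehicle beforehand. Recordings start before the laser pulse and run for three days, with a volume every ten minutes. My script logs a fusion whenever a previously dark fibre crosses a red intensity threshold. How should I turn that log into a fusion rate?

Best answer: Classify each fibre's whole intensity trace, and discard early, transient brightening before calculating any rate. A threshold detects the arrival of mCherry by any route. In ablated larvae, injured fibres can apparently soak up fluorophore released by dead precursors, and your script would call that fusion. Starting from dark fibres only protects you against older label.

Flag traces that rise within hours of the pulse, occur only at lesions in treated fish, and then decline. Check that the decline exceeds the bleaching of stably labelled fibres. Retain traces that rise from about one to two days and stay high, tuning that window on vehicle recordings. Divide retained events by the hours in the window for each lesion, and report the discarded events too.

Validating the script on vehicle fish or uninjured muscle won't expose this error, because it takes ablation and damage together.

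Your frame interval allows a better check. True fusion shows a distinct mononucleate cell merging with the fibre while red spreads along it. Inspect both classes this way, as uptake remains a probable explanation and its extent after your laser injuries needs checking.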